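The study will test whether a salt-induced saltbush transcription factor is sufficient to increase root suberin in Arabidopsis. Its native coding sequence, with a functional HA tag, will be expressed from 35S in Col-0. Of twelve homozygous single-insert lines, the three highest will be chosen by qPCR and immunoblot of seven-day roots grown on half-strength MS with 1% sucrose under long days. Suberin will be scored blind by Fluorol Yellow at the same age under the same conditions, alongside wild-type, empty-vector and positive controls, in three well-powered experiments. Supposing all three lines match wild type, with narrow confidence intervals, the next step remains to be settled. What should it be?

A precise null in three independent lines would need explaining before the factor was either abandoned or rebuilt. Failed expression is a poor candidate, because transcript and protein will have been confirmed in roots of the scored age under the scored conditions. The tag is functional, and separate single insertions make a shared positional accident improbable. Screening more lines would therefore add little.

Insensitive measurement is similarly unpersuasive. Blind scoring, narrow intervals and a responding positive control would show that extra suberin can be seen in these seedlings. Fluorol Yellow could miss a compositional change, but chemical analysis would be an expensive pursuit of a subtler claim. Expression in the wrong cells is conceivable, since a whole-root blot does not resolve the endodermis, although 35S is generally active there and an endodermal promoter would probably reproduce the result.

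The more consequential gap lies between protein being present and protein being active. This factor comes from a salt response, yet every plant will have been grown without salt stress. Constitutive expression replaces transcriptional induction only. Stress-responsive factors often also need phosphorylation, release from an inhibitory domain, nuclear entry or a partner that appears with salt or abscisic acid. The native coding sequence retains any such restraints, so abundant but idle protein would yield exactly this outcome. Incompatibility with Arabidopsis partners or promoters remains possible, but testing it requires new material, whereas conditional activity can be examined with existing seed in a few weeks.

The next step should be to transfer the same three lines and controls to mild salt, around 75 mM NaCl, or to fresh control medium, and score suberin after one to two days. Because salt raises suberin in wild type too, the test is whether the transgenic lines respond more strongly, at an exposure that leaves wild type short of full suberisation. The null would firmly show insufficiency in unstressed seedlings. A salt-dependent effect is far from assured, but it is the best-founded remaining possibility.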